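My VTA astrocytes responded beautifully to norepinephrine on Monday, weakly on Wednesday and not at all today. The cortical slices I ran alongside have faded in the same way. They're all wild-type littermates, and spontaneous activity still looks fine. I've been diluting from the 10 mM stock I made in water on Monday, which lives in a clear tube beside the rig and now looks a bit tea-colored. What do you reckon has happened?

Your norepinephrine has almost certainly oxidized. Catecholamines break down with light, oxygen and warmth, and the tea color comes from the oxidation products. That explains why both regions faded together while spontaneous activity stayed healthy.

Discard the stock and do the following for your next run:

1. Make a fresh 10 mM stock in cold water with equimolar ascorbate, or in 10 mM HCl, since acid slows oxidation. The powder should be white or off-white. Check the formula weight on the bottle, as the bitartrate is about twice as heavy as the free base.
2. Freeze single-use aliquots at −20 °C, protected from light, and replace them about monthly. Thaw one each day, keep it on ice in foil, and discard the leftovers.
3. Dilute into ACSF within a few minutes of each application, because warm, oxygenated solution at pH 7.4 degrades it much faster. For 10 µM, add 50 µL to 50 mL, and wrap the reservoir in foil.
4. If it has to sit in the reservoir, add 100 to 200 µM fresh ascorbate, with the same amount in your baseline and vehicle ACSF.

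To confirm, rinse the drug line and apply fresh norepinephrine at Monday's concentration, ideally to a slice that just failed. If the response returns, you have your answer.

If it doesn't, try 100 µM ATP through the same line on a cortical slice, since healthy VTA astrocytes may respond only weakly to ATP. A good ATP response points back to the norepinephrine, so open a new bottle or test 10 µM phenylephrine, a more stable α1 agonist. If ATP also fails, run dye through the line to check that solution is reaching the chamber. Leave 10 to 15 minutes between applications so that desensitization doesn't confuse the test.

I'd exclude Wednesday's and today's norepinephrine data, since the real concentration is unknown and the breakdown products can have effects of their own. Monday's data and spontaneous activity recorded before any drug exposure should be fine. In future, go by the stock's age, because it can lose potency before it visibly changes color.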